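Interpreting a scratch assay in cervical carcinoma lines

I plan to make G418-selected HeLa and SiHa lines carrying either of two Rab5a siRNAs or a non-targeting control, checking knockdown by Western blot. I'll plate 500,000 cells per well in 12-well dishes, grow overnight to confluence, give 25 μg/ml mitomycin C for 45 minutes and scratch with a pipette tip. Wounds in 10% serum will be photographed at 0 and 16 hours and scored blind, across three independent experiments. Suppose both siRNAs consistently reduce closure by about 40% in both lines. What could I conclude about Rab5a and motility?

Let's imagine we concluded that Rab5a supports motility and turned out to be wrong, despite good blots and a normal non-targeting control. What else could have slowed closure?

We might first suspect cell division. These lines take roughly a day or longer to double, so a growth defect could contribute over 16 hours. But 25 µg/ml mitomycin C for 45 minutes should largely suppress division in every group, and we start from confluent sheets. Residual proliferation would have to supply a large share of control closure to explain a 40% deficit, which is unlikely.

Next we might suspect that knockdown cells are sicker, or more sensitive to mitomycin, which a Western blot wouldn't reveal. To lose that much closure, we would need substantial death, detachment or thinning of the monolayer in both lines. Death after a mitomycin pulse mostly develops later than our window, and damage on that scale should show in the photographs. Half a million cells on roughly 4 cm² also gives ample coverage overnight, leaving little time for growth differences to alter the starting density. With intact sheets at 16 hours, this explanation is weak.

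Finally, we could have an off-target effect or a quirk of G418 selection. Either might explain one derivative. Here we would need two different sequences to produce the same accidental effect in two cell lines, against controls that went through the same selection. That is much less likely than their shared target being responsible, and a rescue with resistant Rab5a would strengthen an already good case.

So we can conclude that Rab5a is needed for efficient migration of HeLa and SiHa cells in this assay, with knockdown reducing 16-hour wound closure by about 40%, largely independently of proliferation. That fits its role in receptor and integrin trafficking. The assay doesn't separate speed from directionality or adhesion, and claims about invasion or metastasis would need their own experiments.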